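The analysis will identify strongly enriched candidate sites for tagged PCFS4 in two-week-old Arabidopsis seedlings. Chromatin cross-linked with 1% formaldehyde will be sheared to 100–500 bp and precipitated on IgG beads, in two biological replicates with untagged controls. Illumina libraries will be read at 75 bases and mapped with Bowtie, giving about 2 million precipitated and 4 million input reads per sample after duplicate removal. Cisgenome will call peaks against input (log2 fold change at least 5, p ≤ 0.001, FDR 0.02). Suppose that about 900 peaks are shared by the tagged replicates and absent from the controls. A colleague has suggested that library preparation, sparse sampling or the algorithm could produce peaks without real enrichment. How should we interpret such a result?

I'll start with sparse sampling, since I can put rough numbers on it. Two million reads over about 125 Mb gives five per 300 bp window, against ten in the input. A 32-fold normalised enrichment then needs around 150 precipitated reads at typical input coverage, far beyond chance. A window with only one input read would need about 16, but that combination is itself rare, and it would have to recur in the second replicate while sparing the controls. Low counts make individual fold changes imprecise and hide weak sites, but they will not produce 900 shared peaks.

Could library preparation do it? Amplification and fragmentation biases are reproducible, so replication alone would not reassure me. However, duplicates have been removed, input accounts for much of the shearing and mapping bias, and the untagged samples went through the same beads and library steps. An artefact would have to be very large and consistently specific to tagged plants, which seems unlikely.

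The same reasoning covers Cisgenome. Its nominal FDR may be optimistic, but the algorithm cannot tell which samples carry the tag, so systematic miscalls should appear in the controls too. I would glance at the control coverage to confirm that these sites are near background rather than just below the cutoff.

I would interpret the roughly 900 peaks as real, reproducible, tag-dependent enrichment, and therefore as strong candidate PCFS4-associated sites. A few may be false, and weaker sites will be missed, but your colleague's mechanisms do not plausibly explain the set. The association may be indirect, through the transcription or RNA-processing machinery.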